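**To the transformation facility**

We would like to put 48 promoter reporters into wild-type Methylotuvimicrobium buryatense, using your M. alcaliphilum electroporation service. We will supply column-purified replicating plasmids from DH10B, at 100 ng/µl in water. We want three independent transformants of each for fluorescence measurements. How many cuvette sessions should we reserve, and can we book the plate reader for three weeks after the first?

**Reply**

Your timetable assumes that a DNA source suited to one species will suit its relative. Yet even close relatives can differ in which foreign DNA they admit, probably because their restriction systems look for different methylation patterns. When the source is wrong, extra attempts may add nothing.

Your plasmids will have the Dam and Dcm marks of DH10B. In M. buryatense, plasmid taken straight from such E. coli can give no colonies, whereas plasmid reisolated from M. buryatense itself can transform. You could lose every session, and then suspect 48 sound constructs.

Our service uses Dam⁺ Dcm⁺ DNA because that is what works in M. alcaliphilum, where preparations lacking Dcm or both marks can fail entirely. It isn't a rule for methanotrophs generally, so please hold the reader booking and reserve a pilot with one reporter. Conjugate it into M. buryatense and reisolate it, allowing several weeks. Then we will pulse equal amounts of that DNA and of the same plasmid from E. coli with both marks, Dam only and neither, plus a no-DNA control, about three times over. If an E. coli source works, its PCR-confirmed yield will set the number of sessions. If only reisolated DNA works, schedule conjugations for the whole set.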